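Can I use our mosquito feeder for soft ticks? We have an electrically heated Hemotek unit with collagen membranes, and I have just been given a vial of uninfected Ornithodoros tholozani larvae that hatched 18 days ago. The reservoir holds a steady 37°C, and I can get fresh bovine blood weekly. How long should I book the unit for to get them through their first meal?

Put the larvae directly into the blood and leave them overnight. They survive immersion and engorge, whereas they seem too small to attach to a membrane, however steadily it is heated.

Yours are within the working age of 14–32 days. Use five per microcentrifuge tube in 100 µL of heparinized bovine blood, in a 35°C water bath. Next morning, rinse them three times with phosphate-buffered saline, dry them on tissue, and house the engorged ones singly in ventilated tubes. The ideal duration is unsettled, so begin with a few tubes and log the hours.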